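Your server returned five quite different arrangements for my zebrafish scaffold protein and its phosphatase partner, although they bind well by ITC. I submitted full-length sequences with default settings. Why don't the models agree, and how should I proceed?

Most likely the phosphatase binds a short motif in a disordered part of the scaffold, and the prediction has failed to find it in the full-length sequence. This is common and doesn't contradict your ITC. The models may also agree on one small contact while everything else swings around it, so check that first.

Superpose all five on the phosphatase catalytic domain, hide residues with pLDDT below 50, and inspect the predicted aligned error (PAE) between chains. If the same scaffold segment occupies the same site, with PAE below about 5 to 10 Å, you already have a candidate interface. Don't dismiss it over a low ipTM, which long disordered regions can depress.

If nothing recurs, run the catalytic domain against scaffold fragments of 100 to 150 residues, overlapping by about 50 and keeping folded domains intact. Start within the constructs used for ITC, and look for docking motifs such as RVxF for PP1, or PxIxIT and LxVP for calcineurin. Include any phosphatase tails or accessory domains in separate runs. Trim promising fragments and repeat them with five seeds and 12 to 20 recycles, using ColabFold if necessary. A recurring pose with ipTM above about 0.8 is encouraging, while 0.6 to 0.8 deserves a closer look.

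If fragments also fail, check the alignment depth, since poorly conserved regions may have few homologues. Trying the human orthologues or the other zebrafish paralogue, if there is one, can help. Then consider whether your ITC sample had something the input lacked, such as phosphorylation, another subunit or a scaffold dimer. The fitted stoichiometry is a useful clue, and AlphaFold 3 can include modified residues and metals.

Test the best candidate by ITC with a synthetic peptide and a scaffold mutant in which two or three anchor residues are changed to alanine. If no pose emerges, map the site with truncations or HDX-MS, then model just that region.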